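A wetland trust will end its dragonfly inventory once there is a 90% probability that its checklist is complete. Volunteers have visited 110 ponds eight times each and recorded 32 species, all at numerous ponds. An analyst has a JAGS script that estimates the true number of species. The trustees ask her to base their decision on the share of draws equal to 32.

**What should she check before calculating that share?**

She should plot richness for each chain. In JAGS, data-augmented occupancy models with a Beta(0.001, 1) inclusion prior have their worst richness R-hat, sometimes infinite, when almost nothing was missed.

**Why could this mislead the trustees?**

The inclusion indicators switch so rarely that the share may reflect starting values. Sparse surveys usually mix better, although their estimates are wide and often inflated.

**How should she proceed?**

She should vary the initial indicators, assess hyperparameters separately and compare shares between chains. Longer runs may not help. If sticking persists, she should report the probability as unreliable.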